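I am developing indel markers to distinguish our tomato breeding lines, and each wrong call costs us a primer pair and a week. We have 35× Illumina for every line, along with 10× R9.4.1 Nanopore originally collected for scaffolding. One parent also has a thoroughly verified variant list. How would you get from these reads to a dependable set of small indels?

Most people would give both read sets to a joint neural caller. Use only Illumina here. Sparse Nanopore reads disagree about repeat lengths and muddy indels that 35× already resolves, so errors may double or triple even with a model trained for those depths. Pooling would make sense below roughly 15× Illumina.

Experience varies among labs and may not transfer to tomato. Call your verified parent both ways at these depths, keeping it out of training, and stay with Illumina unless joint calling lowers indel error, measured as 1 − F1.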